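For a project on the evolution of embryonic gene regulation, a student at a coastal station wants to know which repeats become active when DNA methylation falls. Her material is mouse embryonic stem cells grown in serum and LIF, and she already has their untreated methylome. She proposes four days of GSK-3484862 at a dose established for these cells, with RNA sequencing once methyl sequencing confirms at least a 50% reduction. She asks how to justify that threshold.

Each sequenced CpG call samples one DNA strand, so methylated calls divided by total calls estimates the average methylation, M. Every cell cycle doubles the number of strands. If DNMT1 is fully inhibited, the existing marks are spread over twice as much DNA, giving M/2 after one cycle and M/4 after two. Four days allows these cells several cycles. Incomplete inhibition and de novo methylation set a floor, but one comfortably below half the starting level.

This reasoning requires that the compound works in the cells and that they keep dividing. Those assumptions can fail when mammalian protocols are carried into marine invertebrate embryos, which is why such embryos need a comparison of inhibitors and a target based on the loss observed. Her cells are mouse cells in which this treatment is already known to be effective and tolerated, so she needs no such screen.

She should go ahead with replicate treated and DMSO cultures, include conversion controls, and calculate 1 − M(treated)/M(control). A value of at least 0.5 is a sensible check before sequencing the RNA.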